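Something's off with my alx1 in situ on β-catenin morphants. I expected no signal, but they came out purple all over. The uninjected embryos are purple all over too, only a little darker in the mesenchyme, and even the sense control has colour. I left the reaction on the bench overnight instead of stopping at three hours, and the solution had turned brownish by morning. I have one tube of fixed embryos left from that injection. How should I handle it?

This is almost certainly overdevelopment. Colour in the sense control and brown substrate mean the run can't tell you about alx1, so hold back the last tube until the staining works.

1. Try clearing the stained embryos in 100% ethanol or methanol, treating all groups alike. This may reveal a pattern, but treat it only as a hint.
2. Repeat on spare uninjected embryos with both probes. Use fresh NBT/BCIP and fresh pH 9.5 buffer, develop in the dark, and check every 30 minutes. Stop with PBST containing EDTA when the mesenchyme is clear and the sense control is blank, probably around three hours.
3. If background appears early, run a no-probe control. If that stays clean, reduce the probe. If it colours, dilute the antibody further, wash longer and add 1 mM levamisole.
4. Then use half the morphants alongside uninjected siblings, stopping both together when the siblings are ready.

If you need to leave mid-reaction, wash into buffer without substrate, keep at 4°C and resume in the morning.

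If you injected after fertilization, don't assume a clean run will show blank morphants. In Paracentrotus at least, β-catenin made in the first 20 minutes or so is enough to activate alx1, even in embryos that become animalized. If localized signal persists, inject the morpholino into unfertilized eggs, or use truncated cadherin mRNA to sequester the protein.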